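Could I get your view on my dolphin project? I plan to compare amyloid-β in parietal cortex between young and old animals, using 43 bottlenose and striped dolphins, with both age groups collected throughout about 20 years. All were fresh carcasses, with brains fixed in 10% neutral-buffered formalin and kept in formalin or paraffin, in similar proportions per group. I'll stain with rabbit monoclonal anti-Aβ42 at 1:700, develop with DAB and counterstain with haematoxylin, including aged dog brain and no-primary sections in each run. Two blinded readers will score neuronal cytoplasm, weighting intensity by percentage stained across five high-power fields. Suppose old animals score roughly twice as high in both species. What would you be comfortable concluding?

My first reading is that neuronal amyloid-β increases with age. I do wonder about twenty years in the archive, since prolonged formalin storage in particular can weaken staining. To create a twofold difference, though, the young brains would need to have been stored systematically longer or differently. Both your age groups span the collection period, with similar shares in formalin and paraffin, so storage should mainly add scatter. Your controls and blinded readers cover run failures and scoring bias, and the pattern appears in both species.

So I'd be comfortable concluding that old bottlenose and striped dolphins have greater neuronal Aβ42 immunoreactivity in parietal cortex than young ones, with staining scores roughly twice as high.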